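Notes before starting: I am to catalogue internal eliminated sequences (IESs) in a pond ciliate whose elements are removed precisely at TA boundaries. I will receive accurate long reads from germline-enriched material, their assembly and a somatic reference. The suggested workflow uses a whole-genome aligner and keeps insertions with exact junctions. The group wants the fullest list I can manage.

My priority is a second list made directly from reads, since the assembly cannot reveal its own omissions. I will map them to the somatic reference and collect clustered alignment ends, plus insertions within reads, starting at a tenth of mean depth. I will avoid scaffold tips and unusually deep regions, and reserve TA as a check.

In Paramecium tetraurelia, short-read contigs with BLAT and a TA filter miss a few percent of IESs, including pairs a nucleotide or so apart. My data could behave similarly, though agreement between the lists and clean recovery of simulated pairs would persuade me otherwise.

I will follow a few dozen read-only sites, simulated pairs and matched singles through each stage. Seeing pairs fused and then rejected would turn me towards trying two TA-bounded deletions that restore the somatic sequence, each no shorter than this ciliate's ordinary minimum, validated against controls and spanning reads. Finding them absent from contigs would send me to local reassembly instead.

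For now I will keep assembly calls, label read-only sites as candidates and write no rescue code.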